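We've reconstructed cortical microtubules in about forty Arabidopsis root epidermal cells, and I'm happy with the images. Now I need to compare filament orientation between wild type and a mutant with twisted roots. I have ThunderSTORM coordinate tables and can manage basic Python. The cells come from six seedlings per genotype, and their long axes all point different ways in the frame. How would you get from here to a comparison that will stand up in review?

Measure angles relative to each cell's long axis, and treat seedlings as your replicates.

1. Render drift-corrected tables identically, at about 20 nm per pixel.
2. Outline cells, excluding edges, and draw their axes blind to genotype. Compare the same root zone and outer face, checking for mirrored images, which reverse handedness.
3. Run FibrilTool in Fiji for orientation and anisotropy, or OrientationJ for full distributions. Subtract the cell's axis angle, keeping the sign.
4. Average per cell, then per seedling, using scipy.stats.circmean with low=0 and high=180, so transverse arrays sit at 90 degrees.
5. Permute genotype labels across the twelve seedlings (924 arrangements) to test the circular difference. Report it with a seedling-bootstrapped confidence interval, plotting cells colored by seedling.

Repeat against the root axis too, since twisted cell files tilt your reference.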